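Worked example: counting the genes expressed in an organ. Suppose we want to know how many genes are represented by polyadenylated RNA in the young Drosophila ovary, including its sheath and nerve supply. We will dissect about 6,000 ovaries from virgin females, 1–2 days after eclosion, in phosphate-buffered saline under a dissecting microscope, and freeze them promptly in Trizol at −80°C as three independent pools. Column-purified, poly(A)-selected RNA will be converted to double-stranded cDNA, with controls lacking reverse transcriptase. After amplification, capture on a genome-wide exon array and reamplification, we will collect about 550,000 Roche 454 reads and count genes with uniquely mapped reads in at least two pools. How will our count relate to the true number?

Your count depends on the balance between rare transcripts you miss and extraneous ones you pick up. You have about 180,000 reads per pool, before mapping losses. With simple random sampling, a transcript making up ten parts per million of the library passes your two-pool rule roughly 90% of the time, whereas one at one part per million passes only about 7% of the time. Exon capture can help by flattening abundance differences, but amplification adds its own unevenness. Many transcripts confined to stem cells, sheath or nerves will fall below that range, and genes lacking probes or unique sequence will also be lost.

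Working in the other direction, 6,000 dissections will bring along some fat body, oviduct and perhaps gut, and that carryover will recur in all three pools. Young virgin ovaries are small, which makes it somewhat more important. Still, if foreign tissue supplies roughly 1% of the messenger RNA, a transcript needs several hundred parts per million in that tissue to be detected, or somewhat less after capture. Most genes that abundant are also expressed in the ovary. My rough estimate is tens to a few hundred false additions, against probably a thousand or more omissions.

Genomic DNA could also yield exon reads, but Trizol extraction, column purification and poly(A) selection should leave little, and your controls without reverse transcriptase test for it. If they are clean, it is very unlikely to reverse the balance.

Expect your count to underestimate the true number. You should recover many thousands of genes, including nearly all the moderately and highly expressed ones, while missing much of the rare tail. Subsampling the reads will show how quickly the count is still rising. A few individual entries will come from neighbouring tissue, so confirm any surprising gene in situ before calling it ovarian.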